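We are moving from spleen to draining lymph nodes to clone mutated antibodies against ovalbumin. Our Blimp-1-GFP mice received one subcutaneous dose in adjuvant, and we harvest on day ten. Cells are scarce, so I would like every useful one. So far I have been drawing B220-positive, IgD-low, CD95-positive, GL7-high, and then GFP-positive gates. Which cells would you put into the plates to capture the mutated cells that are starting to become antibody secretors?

Add the GFP-bright cells with little or no GL7 from your B220-positive, IgD-low, CD95-positive gate. Maturing germinal center cells seem to lose GL7, so your current selection probably misses mutated antibodies. Continue taking GL7-positive cells, whether dim or bright for GFP, but reject GL7-negative dim cells, which tend to be unmutated. These expectations come from limited work on spleens after sheep red cell immunization. In your nodes, first sequence a few cells from each fraction, including the rejected one, and retain fractions where most cells exceed the error background of follicular B cells.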